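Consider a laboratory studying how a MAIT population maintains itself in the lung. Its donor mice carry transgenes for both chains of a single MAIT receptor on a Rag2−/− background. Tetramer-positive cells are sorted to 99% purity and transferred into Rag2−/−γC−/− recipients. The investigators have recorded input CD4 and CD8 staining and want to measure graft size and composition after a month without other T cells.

Whether a transfer needs further purification depends on what the impurities can become. With ordinary donors, they include conventional T cells, which multiply readily in an empty host. A short course of anti-CD4 and anti-CD8 during the first week removes these cells. It is useful even when all MAIT subsets are wanted, because the expanded graft appears to retain roughly its normal composition despite expressing the targets.

In this example, however, the donors lack Rag2. They cannot rearrange endogenous receptor genes, so their T cells carry only the supplied MAIT receptor. The remaining 1% of sorted events cannot contain a conventional repertoire, and the recipients cannot generate one. There are no conventional T cells for the antibodies to clear.

The standard transfer is therefore appropriate. Confirm donor genotypes, inject equal numbers of viable cells and collect the lungs at one month. Use counting beads to enumerate live CD45+ CD3+ tetramer+ cells, then compare their CD4+, CD8+ and double-negative proportions with the input. Report the findings as applying to this particular receptor.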